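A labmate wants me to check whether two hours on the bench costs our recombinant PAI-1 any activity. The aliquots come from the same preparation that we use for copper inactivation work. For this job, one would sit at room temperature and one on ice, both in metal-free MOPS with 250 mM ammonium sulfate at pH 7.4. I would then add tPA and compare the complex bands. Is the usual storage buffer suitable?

This buffer causes trouble when the aim is to inactivate PAI-1 with copper, because high ammonium sulfate suppresses that response and makes the protein appear resistant. Is any copper involved this time? No, both aliquots are metal-free, and only their temperature differs. There is no copper effect to conceal, and high salt is appropriate for copper-free handling. Lowering it would just take me away from the conditions we actually work in. I will keep both tubes at 250 mM and compare their background-subtracted bands as planned.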